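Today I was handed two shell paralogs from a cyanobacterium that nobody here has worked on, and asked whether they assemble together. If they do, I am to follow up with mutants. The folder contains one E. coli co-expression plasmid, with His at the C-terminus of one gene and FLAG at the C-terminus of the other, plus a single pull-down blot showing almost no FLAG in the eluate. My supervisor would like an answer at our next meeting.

Reporting that they don't mix could mistake a tagging problem for incompatibility. Synechocystis CcmK4 appears to get clipped when tagged C-terminally, and same-end tags weaken its signal with CcmK3, so that pair needs N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. I can't assume my pair behaves identically. I will check that bait was recovered, then co-express all four combinations of tag positions beside a control containing His-tagged and FLAG-tagged bait. Mutants can wait until I have picked the arrangement with abundant, intact bait and the strongest partner band.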